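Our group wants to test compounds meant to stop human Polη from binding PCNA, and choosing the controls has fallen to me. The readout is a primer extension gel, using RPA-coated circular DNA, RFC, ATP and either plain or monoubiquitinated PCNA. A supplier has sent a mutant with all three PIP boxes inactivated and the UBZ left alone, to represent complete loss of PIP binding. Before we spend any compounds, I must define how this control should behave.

What does an enzyme with no PIP boxes actually encounter? It is tempting to think it sees the same DNA with or without PCNA. But RFC leaves a clamp at the primer junction, and that seems to impede a polymerase lacking PIP1 and PIP3. Nor can I count on the UBZ, whose benefit depends on having at least one box. My control should therefore lose activity with either form of PCNA. Specifying a flat response or partial recovery would have me returning good protein.

To qualify it, I will first compare its clamp-free activity with a reference and confirm that our clamps stimulate wild type. Then I will score the share of primers passing a chosen length, calculating (share with clamp) / (share without). I want both results under one.

This also affects compound scoring. Pushing wild type below its clamp-free level need not mean catalytic poisoning, so each compound gets its own PCNA-free reaction.

There is little quantitative evidence, and protein ratios may matter. I will fix thresholds only after replicating verified mutant under our conditions.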